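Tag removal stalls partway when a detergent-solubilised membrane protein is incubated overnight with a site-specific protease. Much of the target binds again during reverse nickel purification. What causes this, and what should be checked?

The likeliest cause is a cleavage site partly shielded by the micelle or the protein itself, followed by detergent inhibition of the protease. However, cleaved protein can also stick to nickel, so first run the digest, flow-through and rebound material on a gel beside an uncut control, with an anti-His blot if the shift is small.

- If the rebound protein is uncut and fresh protease does little, suspect poor access. Adding five to ten flexible residues between the site and the protein, or moving the tag to the other end, is the lasting fix. Aggregates also resist cleavage, so check by gel filtration and digest only the good peak.

- If fresh protease restarts the reaction, the enzyme is inhibited or losing activity. Confirm this with a soluble tagged substrate, with and without your buffer. Run this control before recloning too, since a detergent such as SB3-14 can inactivate even fresh TEV. Exchange into DDM or LMNG if tolerated, and reduce imidazole below about 20 mM. TEV and 3C benefit from 0.5 mM TCEP, provided the target's disulfides tolerate it, while thrombin is blocked by serine protease inhibitors.

- If cut and uncut protein rebind together, you may have mixed oligomers, because one remaining tag retains the whole complex. With 80% random cleavage, only about half of all trimers are tag-free, so push digestion further.

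- If the rebound protein is fully cut, it is binding the resin itself. Include 20 to 30 mM imidazole and 300 mM NaCl, keep detergent above its CMC, and use less resin or switch to cobalt.

For the next attempt, desalt and test 20 µg portions at protease-to-target mass ratios of 1:20, 1:5 and 1:1, at both 4 and 20 °C, sampling at three hours and overnight. Keep the rebound fraction, since it can be desalted and digested again. If recloning, consider a 3C site, as that enzyme generally tolerates detergents and cold better than TEV. If cleavage remains poor, a small His tag can often stay on for structural or functional work.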